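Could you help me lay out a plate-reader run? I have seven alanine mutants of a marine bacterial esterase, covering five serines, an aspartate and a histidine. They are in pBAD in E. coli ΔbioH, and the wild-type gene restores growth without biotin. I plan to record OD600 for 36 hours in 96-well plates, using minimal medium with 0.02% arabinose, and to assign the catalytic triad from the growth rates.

E. coli needs only a few hundred biotin molecules per cell, and once that need is met, extra esterase activity does not speed growth. Your arabinose would raise expression roughly 50-fold, so even the nucleophile mutant might give a normal curve. Make the uninduced wells your deciding test.

1. Prepare M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids and your antibiotic. Glycerol allows basal pBAD expression.
2. Divide it three ways. Give the first portion 0.1 U/mL avidin to bind stray biotin, the second the same avidin plus 0.02% arabinose, and the third biotin without avidin.
3. Wash uninduced starter cells in biotin-free medium. Inoculate every mutant, the wild type and the empty vector into replicate wells of all three media at the same low density.
4. Check that everything grows with biotin. Then score the wells lacking both biotin and arabinose, provided the wild type grows well and the vector does not. If the wild type needs inducer, titrate up from zero and score at the lowest dose that works.
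5. Treat growth only with induction as severe impairment, which for a serine mutant is consistent with loss of the nucleophile. Failure in both biotin-free media also marks a candidate. A mutant matching the uninduced wild type probably retains its triad, even if it falters with arabinose, since overproducing some esterases inhibits biotin-free growth.
6. If every mutant grows uninduced, reduce expression with glucose or a lower-copy vector, and recheck the wild type before excluding any residue.
7. Purify the candidates, since instability can give the same curves. Compare them with the wild type from about 3 to 100 nM enzyme, because a single high concentration can conceal the defect too.

Evidence for rescue of nucleophile mutants is thin, and the residual activity is unexplained. Yours may be completely inactive, which the induced wells and enzyme assays will help you judge.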